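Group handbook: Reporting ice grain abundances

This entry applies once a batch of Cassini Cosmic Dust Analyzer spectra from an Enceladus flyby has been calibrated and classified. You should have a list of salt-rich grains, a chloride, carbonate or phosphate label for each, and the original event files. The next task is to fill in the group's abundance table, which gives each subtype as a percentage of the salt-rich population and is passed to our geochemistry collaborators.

1. Tabulate subtypes by trigger mode. Sodium-triggered records lack Na⁺, which apparently excludes phosphate grains from the class, while clusters keep the others recognizable.
2. If phosphates strongly favor impact triggering, divide subtype counts by the salt-rich total using impact-triggered records throughout. Only about a third qualify, so pooling modes probably understates phosphate nearly threefold.
3. Give the pooled phosphate percentage as a low estimate, because restriction assumes that subtypes trigger alike.
4. Reclassify complete spectra with everything through Na⁺ removed, because the mechanism remains unconfirmed.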